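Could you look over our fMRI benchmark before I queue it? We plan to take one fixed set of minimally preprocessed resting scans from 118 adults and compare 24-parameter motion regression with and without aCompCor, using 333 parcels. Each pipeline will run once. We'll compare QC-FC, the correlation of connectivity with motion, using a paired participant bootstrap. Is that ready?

Your uncertainty comes from within a single execution, which would matter if another execution could turn out differently. Vaccine researchers meet such hidden variation when antibody potency holds up on reassay but shifts, for unknown reasons, in a new batch of rabbits.

In denoising, that variation enters with ICA-AROMA, whose random start moves even cohort-wide scores, especially with DiCER afterwards. Those pipelines need about ten complete reruns, reported as a mean and range.

Yours use only regression and principal components, which give the same residuals whenever the inputs are the same. Go ahead with one run each, and use the paired bootstrap for sampling uncertainty.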